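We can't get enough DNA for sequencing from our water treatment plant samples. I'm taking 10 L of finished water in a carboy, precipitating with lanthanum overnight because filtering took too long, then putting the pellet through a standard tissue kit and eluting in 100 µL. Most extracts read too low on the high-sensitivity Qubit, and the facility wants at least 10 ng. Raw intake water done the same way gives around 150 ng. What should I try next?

I'd fix the extraction and check capture before collecting more water. Finished water is low in biomass, but 150 ng from 10 L of raw water is also poor, as surface water usually holds micrograms. Lanthanum binds DNA strongly, so yours may be staying with the pellet, and tissue kits also lyse tough bacteria poorly.

Dissolve the floc first in 0.5 M EDTA at pH 8, adding it gradually until the pellet disperses and clears. Collect the cells at 10,000 g for 10 minutes, or on a 0.2 µm filter, then use a bead-beating kit such as PowerWater. Elute in 30-50 µL, passing the eluate through twice, and read 10 µL on the Qubit. In 100 µL, a sufficient 10 ng is only 0.1 ng/µL, so some existing extracts may pass once concentrated. Test this on a raw water pellet split between the old and new methods.

Lanthanum alone can also leave most cells in finished water suspended, probably because alkalinity is too low. Check capture by filtering 500 mL of supernatant and comparing it with untreated water by 16S qPCR. If it's poor, dissolve sodium bicarbonate to 20 mM (16.8 g per 10 L) before adding 0.2 mM lanthanum chloride, and recheck at your volume. Capture still varies by species, which can skew community profiles. Quench finished water with thiosulfate at collection, and keep the settling cold.

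If you're still short, run 100 L or more through a dead-end hollow-fiber ultrafilter at the tap, which is much faster than a membrane disc. Also ask about low-input libraries, which often work from 1 ng, and sequence a process blank alongside.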